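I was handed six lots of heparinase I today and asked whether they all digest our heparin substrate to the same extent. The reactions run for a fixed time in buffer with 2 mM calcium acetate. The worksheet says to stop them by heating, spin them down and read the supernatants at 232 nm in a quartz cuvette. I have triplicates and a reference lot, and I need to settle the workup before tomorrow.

Heparinase with calcium makes me wonder about EDTA. If these digests were headed for a BEH Amide column, I would add it to 2.5 mM after digestion, even with a heat stop. That column reportedly loses its separation quickly otherwise, presumably because of calcium, although the evidence is just one laboratory's account.

But my readout is absorbance in a cuvette. Nothing goes onto a column, and I am measuring total unsaturated product, with no isomers to keep apart. The reason for adding EDTA is absent, so I will follow the worksheet.

I will give every lot the same substrate, enzyme amount and incubation time, heat the tubes together, and centrifuge them. Each lot gets a matching blank made with enzyme inactivated beforehand. I will read the clear supernatants at 232 nm, diluting any that exceed the linear range. After subtracting blanks and correcting for dilution, I will divide each lot's mean absorbance by that of the reference and report the percentage alongside the spread of its triplicates.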